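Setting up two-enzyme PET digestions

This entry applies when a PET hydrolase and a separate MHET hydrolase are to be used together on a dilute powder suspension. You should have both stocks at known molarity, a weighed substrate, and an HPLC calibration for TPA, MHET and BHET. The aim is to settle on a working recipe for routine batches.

1. Hold PET hydrolase constant and add 0, 1/6, 1/3, 1/2 or 1 molar equivalent of MHET hydrolase, because even small additions can slow digestion.
2. Sample every 12 hours through at least 48, because relief of MHET inhibition comes late.
3. Divide summed product moles by the zero-dose sum at each time, because purer TPA can hide lower conversion.
4. Select at your harvest time, because a decline with dose at 24 hours can become an intermediate optimum around 48.
5. Verify with a fresh series, because findings differ between laboratories.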